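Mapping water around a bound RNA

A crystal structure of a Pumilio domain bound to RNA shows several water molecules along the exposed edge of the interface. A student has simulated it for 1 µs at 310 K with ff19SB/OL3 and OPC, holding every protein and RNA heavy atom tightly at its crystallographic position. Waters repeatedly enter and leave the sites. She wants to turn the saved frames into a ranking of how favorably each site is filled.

Each frame records a site as filled or empty, so pooling frames requires that the site keep its shape. In freely moving complexes that can fail, because O3P with ff19SB/OL3 can disorganize protein and lengthy OPC runs can disrupt interfaces or complicated RNA folds. Here the heavy atoms are held in place. The sites cannot come apart, and ordinary counting applies.

Draw a sphere of radius 1 Å around each site. If a water oxygen lies inside it in n of N equilibrated frames, its occupancy is p = n/N.

Repeated exchange lets these frequencies estimate equilibrium probabilities. Each state's probability is proportional to its Boltzmann weight, which gives

p/(1 − p) = exp(−ΔG/RT).

Taking logarithms gives the free energy of the filled state relative to the empty one:

ΔG = −RT ln[p/(1 − p)].

At 310 K, RT is 0.616 kcal/mol. She should rank the sites from lowest ΔG upward and estimate uncertainty from time blocks much longer than the water residence times. Her existing trajectory provides this model's ranking for the crystallographic conformation.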